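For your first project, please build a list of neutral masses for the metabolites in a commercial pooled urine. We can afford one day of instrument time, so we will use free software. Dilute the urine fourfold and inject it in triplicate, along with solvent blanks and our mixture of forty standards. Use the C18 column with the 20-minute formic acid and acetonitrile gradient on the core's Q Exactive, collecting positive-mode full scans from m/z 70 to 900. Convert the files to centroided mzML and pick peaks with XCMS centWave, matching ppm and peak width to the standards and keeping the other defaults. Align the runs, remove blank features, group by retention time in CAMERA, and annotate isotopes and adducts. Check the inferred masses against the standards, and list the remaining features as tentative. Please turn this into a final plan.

Instrument time looks comfortable, since a dozen injections at about half an hour each, including re-equilibration, take six hours. At 70,000 resolution I should get three or four scans a second, or about twenty across a six-second peak, which is plenty for centWave. Its default intensity prefilter is too low to reject much on an Orbitrap, but the signal-to-noise test still applies, and I can revisit that without reinjecting. Salts will suppress polar compounds near the void, which limits coverage but is expected on C18.

Crowding worries me more. Urine could give 10,000 features in 1,200 seconds, so a retention window of a few seconds may hold fifty ions from many different compounds. That makes about 1,200 pairs, each tested against dozens of adduct relationships. With CAMERA's default allowance of 0.015 Da and mass differences spread over a few hundred daltons, I estimate several chance matches per group. The figure is rough, but each match could produce a convincing neutral mass for a molecule that isn't there. Tighter tolerances would remove many, although two real metabolites differing by water or ammonia would still look like one.

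My standards would probably miss this, because forty compounds elute about thirty seconds apart on average and will mostly group correctly. Correlating intensities across injections won't help much either, as three replicates of one pool vary only technically. Peak shape is more useful, since ions from one molecule should rise and fall together.

I will keep the acquisition and peak picking as written. In CAMERA, I will run groupCorr after groupFWHM, using within-sample peak shapes at a threshold of about 0.8, and then annotate at 5 ppm with mzabs reduced to 0.001. The standards will show whether this splits true adduct families, and the remaining masses will stay tentative because exact coelution can still fool me.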